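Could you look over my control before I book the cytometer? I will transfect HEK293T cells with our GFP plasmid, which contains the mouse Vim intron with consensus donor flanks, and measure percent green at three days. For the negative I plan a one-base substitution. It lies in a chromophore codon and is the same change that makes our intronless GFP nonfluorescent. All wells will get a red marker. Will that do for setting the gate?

Yes, one base is enough here. A single change causes trouble when it is meant to disable this intron's donor, because with consensus flanks the plasmid still fluoresces after either donor base is replaced. That design calls for changing both.

Your substitution abolishes the protein's fluorescence even when there is no intron, so the product will be dark however well the transcript splices. Leave the donor as it is. Transfect the control alongside the parent, select the red cells, and set your GFP gate on the chromophore mutant as planned.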